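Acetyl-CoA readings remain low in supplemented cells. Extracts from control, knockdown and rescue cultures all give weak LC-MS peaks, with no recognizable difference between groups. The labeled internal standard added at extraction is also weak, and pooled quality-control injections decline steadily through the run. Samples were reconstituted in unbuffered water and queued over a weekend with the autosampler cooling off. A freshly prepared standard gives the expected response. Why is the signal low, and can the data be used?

The acetyl-CoA most likely degraded in the warm autosampler. The weak internal standard and declining QCs fit that, while the normal fresh standard argues against instrument failure. The data can't support group comparisons, including a conclusion that rescue failed.

1. Re-extract frozen pellets or repeat the cultures, quenching in ice-cold 10% trichloroacetic acid containing internal standard.
2. Remove the acid by solid-phase extraction, dry, and store at −80 °C.
3. Reconstitute just before injection in 5% sulfosalicylic acid, or ammonium acetate near pH 5 to 6, as your method allows.
4. Run randomized batches at 4 °C within a day, with regular QCs.

First, inject one fresh spiked extract immediately and again after 24 hours cold. If it starts weak, compare spiking before and after extraction to distinguish poor recovery from ion suppression.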